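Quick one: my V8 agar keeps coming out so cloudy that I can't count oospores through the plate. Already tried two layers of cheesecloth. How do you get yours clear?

Spin the juice before you add the agar. Most of the cloudiness is fine pulp and undissolved calcium carbonate, both of which pass straight through cheesecloth.

1. Stir about 1.4 g of calcium carbonate into each 100 ml of V8 for 15 to 20 minutes. Doing this first neutralizes the acid and lets you remove the excess chalk with the pulp.
2. Centrifuge at about 4,000 × g for 20 minutes.
3. Pour off the supernatant gently, leaving the last bit behind. If it is still hazy, spin again or pass it through filter paper.
4. Use 100 ml of clarified juice, 900 ml of water and 15 g of agar, with no further carbonate. For Phytophthora, about 30 mg of beta-sitosterol per liter helps oospore production. Dissolve it in a little warm ethanol first.
5. Autoclave for 15 to 20 minutes and pour thin plates, about 10 to 12 ml per 90 mm dish, leaving any sediment in the bottle.

Without a centrifuge, let the neutralized juice settle overnight in the fridge, then run the upper layer through coffee filters. If dense mycelium still hides the oospores, drop to 5% juice or squash a plug of known size under a coverslip.

It's worth clarifying a big batch and freezing aliquots at -20 °C, which also keeps your counts comparable between experiments.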